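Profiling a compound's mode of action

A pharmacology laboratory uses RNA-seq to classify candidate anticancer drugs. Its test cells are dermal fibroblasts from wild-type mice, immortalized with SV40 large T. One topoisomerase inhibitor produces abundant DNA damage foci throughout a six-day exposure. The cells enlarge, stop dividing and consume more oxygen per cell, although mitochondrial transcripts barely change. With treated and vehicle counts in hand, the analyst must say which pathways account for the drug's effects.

It is tempting to exclude p53 at the outset because large T inhibits it. Yet these cells still make the protein, and inhibition sufficient for immortalization may fail under severe, persistent damage. Excluding p53 could hide a leading response and wrongly label the drug as acting independently of it.

First, establish that Trp53 remains intact in the working stock, and consider the strength and duration of the damage. This step matters most. With an intact gene and six days of abundant lesions, predict higher Cdkn1a and a raised p53 target set. Expect Mdm2 to rise as well, by a less certain amount.

Second, measure these transcripts by quantitative PCR against vehicle controls. Confirm the damage in the harvested cultures, and plate a colony assay to detect cells that escaped arrest, since their descendants can dilute the signal.

Third, rank all expressed genes by their signed test statistic and test for enrichment of the Hallmark p53 set and a senescence set. Look for agreement among Cdkn1a, Mdm2 and Gdf15, because Cdkn1a also responds to other regulators.

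Fourth, interpret absent effects in light of that result. If p53 targets are induced, unchanged mitochondrial transcripts cannot be explained by saying that large T switched the pathway off. Confirm the negative finding in primary fibroblasts where possible.

Fifth, correct functional measurements for enlargement. Divide oxygen consumption per cell by citrate synthase activity per cell, a proxy for mitochondrial mass. An apparent gain in respiration may vanish.

The expectation of induction rests on limited evidence from telomere uncapping, so its extension to a drug needs these checks. It supplies no fold change, and large T may still soften the response. Proving p53 dependence would require a matched knockout. Do not carry the prediction over to brief or mild exposures, p53-null lines, human cells or other viral oncoproteins.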